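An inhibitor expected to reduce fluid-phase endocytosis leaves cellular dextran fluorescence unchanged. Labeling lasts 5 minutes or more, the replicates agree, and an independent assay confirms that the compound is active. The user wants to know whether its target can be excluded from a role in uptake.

The inhibitor may also be slowing exit. Cells can discharge much of their dextran within minutes, so increased retention can disguise even a halving of entry, as happens with Latrunculin A in S2R+ cells. Repeat with a 1-minute pulse of 1–2 mg/mL dextran. Separately, preload untreated cells for about 2 hours, wash, and compare loss in dextran-free inhibitor and vehicle, sampling densely for 5 minutes. Evidence across cell types is sparse, so confirm that early control uptake is approximately linear. Until then, conclude only that net accumulation is unchanged.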